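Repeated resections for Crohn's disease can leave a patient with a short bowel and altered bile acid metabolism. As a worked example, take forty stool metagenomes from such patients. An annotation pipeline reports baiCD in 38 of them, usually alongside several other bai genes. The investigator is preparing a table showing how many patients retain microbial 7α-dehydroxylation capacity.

Such a high positive rate in short bowel disease should prompt a check of specificity. Like baiCD, the genes baiA, baiB, baiF and baiH can be found even when secondary bile acids are scarce. Bacteria without the pathway probably contribute relatives of each, so one cannot vouch for another.

Repeat the search for all eight proteins, using decoy homologs and a panel covering Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. Accept a gene once two independent fragments reach 80% identity over 30 residues. Classic producers alone would miss much of the gut's baiE, and permissive matching would bring in similar genes from outside full operons.

Now sort patients by baiE. Enter those who also have baiG or baiI as positive, expecting the five common genes as well. Enter those missing all three as negative, however strong their baiCD signal. Review the remainder as uncertain, remembering that genuine operons can lack a supporting gene. In a two-category table, baiE settles them.

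Because this scheme has had little testing, confirm that selected positives contain substantial deoxycholic and lithocholic acids.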